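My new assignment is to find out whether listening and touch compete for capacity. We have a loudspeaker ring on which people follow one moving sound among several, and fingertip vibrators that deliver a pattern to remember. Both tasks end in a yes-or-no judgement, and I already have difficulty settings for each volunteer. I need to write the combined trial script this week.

The usual script would deliver the vibration, run the listening during the delay, and test touch last. But the pattern would have to outlast the listening, which people may favour, so touch could suffer while listening looks falsely independent.

I will instead deliver the pattern and identify the target sound together. After the motion, I will present both probes simultaneously, and only then cue one randomly chosen answer. Each task gets compared with its own baseline using identical stimuli. The evidence is thin and visual, so I will check both costs in individual pilot volunteers.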